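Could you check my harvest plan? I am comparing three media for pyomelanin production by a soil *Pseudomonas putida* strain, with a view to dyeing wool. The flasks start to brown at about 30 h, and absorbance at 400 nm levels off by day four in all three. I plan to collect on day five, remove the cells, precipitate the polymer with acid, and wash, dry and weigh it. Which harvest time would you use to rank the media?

Harvesting fully dark cultures is the usual approach, and its flaw is that it can miss free homogentisate, which may be nearly gone soon after browning starts. That matters when you are identifying the precursor. You are weighing the finished polymer, however, which accumulates as the precursor is used up, so the problem does not arise.

Keep your day-five harvest, since all three media have reached their plateau by then. Process equal volumes from replicate flasks, subtract the precipitate from uninoculated medium, and rank by dry mass per litre. Sampling at first colour would only understate your yields.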